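In cultured human cells, transfection with polyethylenimine (PEI) lowers surface heparan sulfate (HS) staining compared with Lipofectamine. Against that low baseline, a transfected protein such as ephrin-B1 gives more signal than mock or related-protein controls. Reading such a result as a rise above normal is unsafe, even with PEI matched across wells, because a protein that merely counteracts PEI would also beat every matched control.

When you test whether a protein changes surface HS, transfect with Lipofectamine instead. Ephrin-B1 is expressed similarly with either reagent. Lipofectamine leaves staining at the untreated level and gives no ephrin-B1 increase, though both points rest on bench observation.

Run test and mock transfections, and keep untreated cells. Suspend the cells in PBS with 1% BSA, incubate with the anti-HS antibody 10E4 at 10 μg/mL for 30 minutes at 4 °C, and stain with FITC anti-mouse IgM. Include secondary-only controls, measure your protein's expression in separate samples, and analyze at least 20,000 viable cells per sample by flow cytometry. At similar expression, an increase over mock that appears with PEI but not with Lipofectamine depends on the reagent.

PEI is a polycation and binds negatively charged HS. A likely explanation for the lower signal is that PEI drives endocytosis of HS proteoglycans, a loss that ephrin-B1 may slow. Alternatively, residual PEI may mask the chains. Staining reports accessible epitope, so do not read it as a measure of turnover. Changing the reagent works under either explanation.

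The effect occurs with human ephrin-B1, but not ephrin-B2 or ephrin-B3, in transiently transfected HEK293T cells. Other cell lines, unrelated proteins, stable expression, and different PEI forms, doses and harvest times are untested, so assume neither that they are safe nor that they are affected. If your cells or reagent differ, compare mock with untreated cells to see whether delivery itself lowers staining. The concern does not extend to proteoglycan co-precipitation with ephrin-B1, which occurs without PEI, including with endogenous protein in HT-29 cells.

By default, use Lipofectamine rather than PEI for surface HS comparisons, and claim that a protein raises surface HS only if the increase holds without PEI.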